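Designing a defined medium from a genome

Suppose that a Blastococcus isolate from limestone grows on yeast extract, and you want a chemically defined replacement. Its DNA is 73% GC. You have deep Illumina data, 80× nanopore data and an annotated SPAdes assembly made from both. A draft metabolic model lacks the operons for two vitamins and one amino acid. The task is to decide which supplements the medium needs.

At extreme GC content, Illumina reads can leave long stretches of a genome barely covered, even when the library is PCR-free and mean depth is high. Hybrid SPAdes builds its graph from those reads and uses long reads mainly to resolve it. Whole operons can therefore vanish, and a metabolic model turns each omission into a nutritional requirement. Establish the gene inventory before choosing supplements.

1. Assemble the long reads by themselves, for example with Canu. This is the essential step, because it bypasses the Illumina graph. Repeat with subsamples to see whether length and contiguity level off, which may take about 70× at high GC.
2. Polish with short reads using Pilon, since indels make working genes look broken. This adds little with R10.4 reads at about 40× or more. Distrust frameshifts wherever short reads do not map uniquely.
3. Calculate the size excess as (long-read length − hybrid length) / hybrid length. Align the assemblies, discounting contaminants and duplicated ends. Additional regions with ordinary long-read depth and scant short-read depth suggest library bias.
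4. Annotate both, since either can miss a call. Pair operons by nucleotide alignment, as frameshifts obscure protein matches, and flag any that are split or at contig ends.
5. Map raw long reads to a relative carrying each missing operon. Continuous coverage indicates presence. No operon-specific coverage, ideally with reads linking the flanks, supports absence.
6. Mark an operon absent only when the long-read assembly and raw reads agree. Label unresolved cases "not detected in this assembly" and name the assembler.

Now rebuild the model, supplement the remaining requirements, and test each by leaving it out of the medium.

Losses can pass a tenth of a genome above 70% GC, whereas hybrids can be nearly complete at 30–68%. Evidence is limited and varies between laboratories, so let steps 3–5 decide for your isolate.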